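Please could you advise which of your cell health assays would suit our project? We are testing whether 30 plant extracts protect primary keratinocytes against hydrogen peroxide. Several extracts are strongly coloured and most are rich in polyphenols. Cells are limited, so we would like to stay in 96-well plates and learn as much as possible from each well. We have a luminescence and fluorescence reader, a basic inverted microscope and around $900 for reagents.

A luminescent ATP assay is the best fit, as it needs few cells and is relatively tolerant of coloured samples. Avoid MTT, WST and resazurin, because polyphenols can reduce these reagents directly and mimic protection.

Seed 5,000 to 10,000 cells per well in white, clear-bottom plates. First titrate fresh peroxide from 50 to 1,000 µM for two hours, ideally without pyruvate, to find a dose that halves viability the next day. Then pretreat overnight with extracts at 3 and 30 µg/mL and wash before the challenge, so you measure cellular protection rather than direct scavenging. Triplicates with and without peroxide need about six plates, including vehicle and cell-free controls.

To learn more from each well, inspect the cells, wash, and read a fluorescent live-cell protease assay (GF-AFC, about 400/505 nm) before adding ATP reagent. This helps distinguish cell loss from ATP depletion. A dead-cell DNA dye is the better partner if membrane damage matters most, although residual pigment can interfere with either.

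Allow roughly $500 for ten plates of ATP reagent, subject to current prices, and spend the remainder on multiplexing your best hits, ideally in a second donor. Check those hits for luciferase interference by adding extract to a known amount of ATP, and include catalase during the challenge as a positive control.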